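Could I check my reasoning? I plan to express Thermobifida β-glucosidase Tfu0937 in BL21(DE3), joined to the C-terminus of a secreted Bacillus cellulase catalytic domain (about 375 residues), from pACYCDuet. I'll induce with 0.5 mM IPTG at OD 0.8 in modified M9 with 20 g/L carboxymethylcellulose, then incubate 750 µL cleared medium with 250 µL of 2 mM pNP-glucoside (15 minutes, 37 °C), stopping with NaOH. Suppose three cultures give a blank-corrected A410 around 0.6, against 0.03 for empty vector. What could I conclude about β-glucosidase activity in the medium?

I'll first turn the colour into an amount. Alkaline p-nitrophenolate has an extinction coefficient of roughly 18,000 per molar per centimetre, so a net absorbance of 0.57 means about 32 µM with a 1 cm path. For a stopped volume of 1–2 mL, that is roughly 30–65 nmol from the 500 nmol supplied, a clear signal with modest substrate consumption.

Could the 375-residue carrier hinder folding, substrate access or export? It might, but that would lower the signal, and you already have twenty times the control reading. It would matter for estimating the free enzyme's performance, but it can't undo this positive result.

Could something else release the nitrophenol? The empty vector shows that host enzymes, medium and the alkaline stop contribute little. It lacks the cellulase domain too, but Bacillus endoglucanases need several sugar-binding subsites occupied and generally have negligible activity on pNP-glucoside. Sugars released from carboxymethylcellulose would, if anything, compete with the substrate or inhibit the enzyme. Tfu0937 is much the likeliest source.

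I also wonder how the enzyme got outside, since induced BL21(DE3) can leak or lyse. That would matter for a claim about the secretion route or its efficiency, which would need a cytoplasmic marker and cell fractions. It doesn't change whether the cleared medium is active.

So I would conclude that expressing the fusion gives reproducible β-glucosidase activity in the medium, well above host background and reasonably attributed to Tfu0937. Assuming a linear reaction and the path length and volumes above, that is roughly 3–6 mU per mL of medium on 0.5 mM pNP-glucoside at 37 °C, where one unit releases 1 µmol per minute.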